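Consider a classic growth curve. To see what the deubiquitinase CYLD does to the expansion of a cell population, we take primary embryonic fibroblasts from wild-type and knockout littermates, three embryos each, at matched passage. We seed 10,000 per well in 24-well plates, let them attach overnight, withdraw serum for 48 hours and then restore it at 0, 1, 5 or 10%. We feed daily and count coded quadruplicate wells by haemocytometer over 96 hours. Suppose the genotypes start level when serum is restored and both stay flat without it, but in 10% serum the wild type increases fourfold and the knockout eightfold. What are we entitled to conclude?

We first convert the counts into doublings. Over 96 hours the wild type completes two and the knockout three, giving average population doubling times of 48 and 32 hours.

A count is the balance of division and death, so we might ask whether the wild type simply survives starvation less well. But the genotypes are level when serum returns, and neither declines when left without it, so unequal losses from starvation are a poor explanation for the gap. Differences in survival while the cells are growing could still contribute, and we would need labelling of DNA synthesis and dying cells to apportion the effect. Our question, however, concerns expansion of the population, which the counts measure directly whichever process contributes. The flat serum-free curves also tell us that the knockout still needs serum to expand.

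Provided the difference holds across the three embryos of each genotype, we conclude that CYLD restrains serum-driven expansion of these fibroblasts. Without it, the population still depends on serum but yields twice as many cells after four days in 10%.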